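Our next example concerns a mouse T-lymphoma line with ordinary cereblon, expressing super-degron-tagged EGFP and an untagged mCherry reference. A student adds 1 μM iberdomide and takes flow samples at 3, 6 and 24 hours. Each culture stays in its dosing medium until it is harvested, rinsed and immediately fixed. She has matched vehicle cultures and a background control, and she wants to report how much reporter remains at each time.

In these cells, the iberdomide dose determines whether recovery lasts after washout. Following 0.1–1 μM, fluorescence rebounds at three hours and sinks by six, despite another wash. That is why we choose about 10 nM when we want the protein back.

But notice that her cells stay in drug until harvest and are fixed straight away. They have no recovery period in which to relapse. Her dose is fine for this question. She should calculate (EGFP − background)/mCherry from geometric means in mCherry-positive cells, divide by matched vehicle, and report the fraction remaining.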